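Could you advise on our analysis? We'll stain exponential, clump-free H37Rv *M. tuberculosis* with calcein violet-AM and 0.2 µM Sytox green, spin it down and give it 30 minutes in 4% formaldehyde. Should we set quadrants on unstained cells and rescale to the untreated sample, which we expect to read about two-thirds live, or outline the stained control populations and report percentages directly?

Most people would ask about aggregates joining live and dead cells, but your suspension has no clumps.

What catches my eye is a correction for damage that is only presumed. Killing a specimen needn't dislodge a marker held within it. Scalded nematodes generally keep the glow of reporters tethered in their membranes. Your counterpart is calcein in fixed bacteria, and by expecting to lose it you could overlook a quadrant line slicing through healthy cells with background Sytox signal. Rescaling would hide the mistake.

Take your second route. Both stains come through formaldehyde, though we don't know why, and you should see around 90–95% calcein-only and 0–5% Sytox-only. Keep the unstained calcein threshold, but widen the live polygon along the Sytox axis to hold the whole untreated live cluster. If you still get two-thirds, check culture age, because older cells become double-positive.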